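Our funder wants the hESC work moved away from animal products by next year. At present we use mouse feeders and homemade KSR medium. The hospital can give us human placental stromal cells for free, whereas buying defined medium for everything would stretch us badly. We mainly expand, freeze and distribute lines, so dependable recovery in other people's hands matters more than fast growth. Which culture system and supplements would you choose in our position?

I'd choose feeder-free Essential 8 on recombinant vitronectin (0.5 µg/cm²), because recipients can reproduce it. Passage with 0.5 mM EDTA, freeze small clumps in CryoStor CS10, and add 10 µM Y-27632 for 24 hours after thawing. Reserve the dearer laminin-521 for difficult lines.

To contain costs, convert your most requested lines first. Homemade E8 or B8 is much cheaper for expansion if you can test each batch.

The placental cells would need consent, screening, inactivation and batch testing, plus xeno-free KSR, since ordinary KSR contains bovine albumin. I'd keep them for lines that won't adapt. On human mesenchymal feeders, omitting bFGF and freezing Accutase single cells can improve recovery. That may not hold for placental cells, so compare test vials first.

Retain your original stocks, allow three to five passages for adaptation, check karyotype and pluripotency, and have another lab thaw a vial. Also ask whether your funder permits human-derived components.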